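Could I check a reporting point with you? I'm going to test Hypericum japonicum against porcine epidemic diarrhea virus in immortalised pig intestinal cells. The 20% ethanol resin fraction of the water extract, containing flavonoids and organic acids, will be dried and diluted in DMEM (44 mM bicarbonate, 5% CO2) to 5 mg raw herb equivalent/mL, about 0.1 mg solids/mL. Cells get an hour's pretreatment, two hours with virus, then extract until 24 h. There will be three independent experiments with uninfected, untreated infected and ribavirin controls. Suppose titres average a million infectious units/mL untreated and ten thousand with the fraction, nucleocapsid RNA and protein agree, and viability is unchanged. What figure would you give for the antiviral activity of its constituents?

The organic acids catch my eye, since acidified medium could lower virus yield by itself. But how much acid is there? Even if all 0.1 mg/mL were something like citric acid, that would be roughly 1.5 mM of acid equivalents against 44 mM bicarbonate. Under CO2, the pH would move by a few hundredths of a unit, far too little to explain a hundredfold drop. With RNA and protein agreeing and viability unchanged, I'd credit the constituents collectively. Report a 2 log10, or 99%, reduction in infectious titre at 24 h with about 0.1 mg solids/mL (5 mg raw herb equivalent/mL), giving the spread across your three experiments.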